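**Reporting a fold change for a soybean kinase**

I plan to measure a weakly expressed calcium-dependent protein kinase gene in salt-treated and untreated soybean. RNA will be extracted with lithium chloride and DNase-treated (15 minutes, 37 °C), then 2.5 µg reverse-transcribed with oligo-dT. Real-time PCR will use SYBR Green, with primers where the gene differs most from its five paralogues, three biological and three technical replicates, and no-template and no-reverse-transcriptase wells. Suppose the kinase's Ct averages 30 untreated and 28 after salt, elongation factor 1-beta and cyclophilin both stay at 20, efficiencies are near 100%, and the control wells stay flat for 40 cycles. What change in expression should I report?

Report about a fourfold increase in the kinase transcript after salt treatment, normalised to elongation factor 1-beta and cyclophilin.

Both references stay at Ct 20, so the kinase's ΔCt is 10 in untreated plants and 8 in treated plants. The ΔΔCt is therefore −2. With efficiencies near 100%, the product doubles each cycle, and reaching threshold two cycles earlier means four times as much starting template, or a log2 fold change of 2.

With a weak transcript, it is natural to ask whether SYBR Green is reporting something other than your target, since it binds any double-stranded DNA. For primer dimers to distort the result, they would need to contribute appreciable signal by cycles 28 to 30. Your no-template wells, where dimers face no competition from a real product, stay flat through cycle 40. That ten-cycle margin puts such background at roughly a thousandth of the untreated signal or less. The flat no-reverse-transcriptase wells give the same reassurance about genomic DNA.

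Those controls cannot reveal mispriming on another cDNA, but the likeliest candidates are the five paralogues, and you have placed the primers where they differ most. A steady background product would also shrink the apparent induction. To create it, the unintended template would have to both amplify well and rise with salt, and nothing here points to that. The usual end-of-run melt curve is enough to document a single product.

For the reported value, average the technical replicates first, then calculate ΔCt for each biological replicate against the mean of the two reference Cts. Do the statistics on those ΔCt values, with n = 3 per group, and convert the confidence limits to fold changes. You can then state that salt raised expression approximately fourfold, with that interval alongside.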